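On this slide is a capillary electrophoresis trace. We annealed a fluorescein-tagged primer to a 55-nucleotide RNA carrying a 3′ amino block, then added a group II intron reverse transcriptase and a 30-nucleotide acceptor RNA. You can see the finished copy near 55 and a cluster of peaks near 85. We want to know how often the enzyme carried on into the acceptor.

Sequence those longer products before you count them. Recover each size range from a preparative gel, amplify without requiring acceptor sequence, and multiply its peak area by the fraction of reads running from a properly primed, finished first copy into acceptor. Only that share earns credit. Why? Despite the block, the enzyme can jump onto another starting RNA, at its end or internally, and an internal landing can also give 85. Free primer may start directly at template ends, too. How much this matters varies, so unsequenced peaks give only an upper bound.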